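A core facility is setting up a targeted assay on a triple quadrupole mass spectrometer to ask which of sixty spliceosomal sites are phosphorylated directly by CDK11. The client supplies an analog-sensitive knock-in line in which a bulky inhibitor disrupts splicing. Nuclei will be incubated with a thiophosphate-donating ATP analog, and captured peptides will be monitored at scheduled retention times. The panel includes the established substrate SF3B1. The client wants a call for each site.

Start with what produces a peak. Suppose a site has N copies, of which a fraction f is unphosphorylated. With active kinase concentration E, efficiency k and labeling time t, a simple model gives

signal = rNf[1 − exp(−kEt)],

where r combines recovery and instrument response. When labeling is slight, this becomes approximately rNfkEt. A real substrate is missed whenever that product falls below the detection limit, which even a targeted instrument has.

Inhibitor sensitivity reflects the fraction of activity blocked in living cells. It does not establish the size of this product, so the validated knock-in may still give blank traces.

Either E or f could be limiting. Raising f by inhibitor pretreatment is untested, so raise E first. Since E counts only active complexes, the added kinase must bind its cyclin. The procedure follows.

1. Express tagged analog-sensitive CDK11 in the knock-in. Confirm the increase by immunoblot and cyclin L binding by immunoprecipitation.
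2. Prepare two or more replicates of about 1 mg nuclear protein. Define background using wild-type nuclei with analog and overexpressing nuclei with ordinary ATP.
3. Swell cells on ice for 15 minutes in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂ and protease inhibitors. Dounce, sediment through 30% sucrose (1,000 × g, 10 minutes), and wash three times.
4. Rotate for two hours at 30°C in 2 mL of that buffer plus 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, omitting ATP and GTP, then pellet.
5. Test the predicted increase, because experience across kinases is limited. Blot p-nitrobenzyl mesylate-treated aliquots for thiophosphate ester, including controls and the original knock-in.
6. Call sites detected in every replicate and neither control, and check for SF3B1. Blank traces remain inconclusive.

Raising E also lifts nonphysiological sites above the limit. Check calls against inhibition at endogenous expression, covering redundant paralogs, and with purified kinase. If the original line already gives strong specific labeling that includes SF3B1, E needs no increase.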